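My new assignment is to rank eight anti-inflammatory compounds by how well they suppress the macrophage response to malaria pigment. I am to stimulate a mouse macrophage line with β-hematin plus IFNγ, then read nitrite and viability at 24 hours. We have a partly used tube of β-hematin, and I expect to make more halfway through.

Changing tubes halfway bothers me. If the old one was precipitated quickly or without stirring, it may contain nanocrystals. There is a mouse macrophage line in which those stimulate more than the same weight of parasite-sized synthetic crystals, and mine could be similar. I might then credit a compound for what was really a weaker stimulus.

I'll make enough for the whole screen, adding acid over 20 minutes with stirring, and check for uniform 0.8–1.0 µm crystals under the scanning electron microscope. An infrared spectrum won't settle that. Every compound will then face the same material.

That makes the ranking consistent, but does it apply to malaria pigment? It's tempting to call synthetic crystals the tougher challenge. I can't, since natural pigment can drive more nitric oxide in IFNγ-treated mouse lines than acid-precipitated material of uncertain size. I need to put my batch beside natural pigment, heme for heme.

If their nitrite responses match, my batch can stand in for this screen. If either is stronger, I'll say so and retest the leading compounds against natural pigment before recommending one.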